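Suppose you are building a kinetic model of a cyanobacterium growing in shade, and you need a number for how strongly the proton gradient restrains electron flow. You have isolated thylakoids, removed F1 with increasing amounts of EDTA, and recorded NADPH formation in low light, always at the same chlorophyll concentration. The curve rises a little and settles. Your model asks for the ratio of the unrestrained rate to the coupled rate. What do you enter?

You need another measurement first, because your treatment changed two things. It opened a proton leak, and it removed phycobilisomes, the antennae feeding energy to the photosystems. In low light those effects largely cancel, creating a false ceiling. Matching chlorophyll cannot protect you, since phycobilisomes contain none.

So give the antennae back. Strip thoroughly at 10 mM EDTA, then wash twice into buffer with 10 mM magnesium chloride. Per milliliter, mix membranes holding 5 µg chlorophyll with purified phycobilisomes holding about 18 µg phycocyanin and 9 µg allophycocyanin. Allow twenty dark minutes at room temperature, and spin down the membranes. Reconstitute your unstripped control too, and increase the antennae until more makes no difference.

Now divide the stripped rate by the control rate measured with 2 mM ADP. Adding 5 µM FCCP to that control should produce a similar ratio. Expect something near two, where the original curve might suggest only a third extra. The evidence for that size is narrow, so enter the ratio from your own strain and lighting.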